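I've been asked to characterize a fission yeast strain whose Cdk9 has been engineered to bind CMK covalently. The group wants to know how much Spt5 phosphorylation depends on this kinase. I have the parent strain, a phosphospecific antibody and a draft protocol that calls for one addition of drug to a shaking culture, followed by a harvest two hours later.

First I'll run a time course, before trusting any single harvest. I'll dose the engineered strain and its parent at our working density, include DMSO controls, and blot phosphorylated and total Spt5 at 0, 15, 60, 90 and 120 minutes.

My reason comes from budding yeast. With sensitized Bur1, Ctk1 or Kin28 in one background, phosphorylation falls within 15 minutes of adding CMK to liquid, then at least partly rebounds in about a cell cycle. Covalent binding doesn't prevent that. Findings vary between labs, and I can't assume either outcome in fission yeast. A rebound here would make me underestimate Cdk9's contribution.

I'll also compare liquid growth with threefold dilutions spotted on CMK and DMSO agar, starting from the budding yeast dose of 10 µM. Plates can reveal sensitivity that a flask misses, so I'll use whichever separates my strains.

If nothing drops on the blot, I'll check the allele, stock and antibody. If a strain-specific drop lasts, the two-hour protocol stays. If it reverses, I won't know why, but I'll know to harvest before it does.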